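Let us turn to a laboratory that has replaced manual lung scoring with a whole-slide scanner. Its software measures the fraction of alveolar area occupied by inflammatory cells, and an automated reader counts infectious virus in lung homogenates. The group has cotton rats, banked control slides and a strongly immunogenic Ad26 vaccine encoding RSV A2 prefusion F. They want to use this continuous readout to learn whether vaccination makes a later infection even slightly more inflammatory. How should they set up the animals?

Pair a subgroup B challenge with barely enough vaccine to seroconvert. Give most animals 2×10⁵ to 6×10⁵ particles, weighted toward the bottom, then 10⁵ pfu of B Wash 18537 seven weeks later. Take lungs five days after that.

Why? No scanner can measure breakthrough disease in lungs without breakthrough. Against A2, practically every responder is protected. Ten times more A2 barely changes that, and it tends to add inflammation that your software will faithfully count in every group. Switching strains alone also fails, because doses from 10⁶ particles upward cross-protect.

The evidence for this window is narrow, so check your own lot in two- to threefold steps. Look for roughly 75 percent seroconversion by either binding or neutralizing antibody. Your group size is the desired number of antibody-positive, virus-positive animals divided by their share of the pilot, plus a margin. Retain some fully protective doses too.

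Now verify that the scanner scores formalin-inactivated vaccine significantly above mock vaccination and prior infection. Against those three controls, test infected responders, protected responders and infected nonresponders separately. Averaging them could bury the small effect you are seeking.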